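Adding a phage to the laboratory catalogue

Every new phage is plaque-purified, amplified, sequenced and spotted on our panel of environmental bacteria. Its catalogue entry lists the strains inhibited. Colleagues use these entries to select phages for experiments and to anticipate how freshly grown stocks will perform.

1. Amplify the phage on at least two permissive strains, because the producer can change its spot range severalfold.
2. Keep both stocks even when phage sequences and host restriction-modification annotations match. Neither these checks nor CsCl purification makes them interchangeable.
3. Spot them together at equal titre, in triplicate, so that dose and day cannot explain differences.
4. Catalogue clear, turbid and absent zones under each producer, since one narrow stock can conceal a much wider range.
5. Retest whenever the producer changes, because no general conversion factor is known.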